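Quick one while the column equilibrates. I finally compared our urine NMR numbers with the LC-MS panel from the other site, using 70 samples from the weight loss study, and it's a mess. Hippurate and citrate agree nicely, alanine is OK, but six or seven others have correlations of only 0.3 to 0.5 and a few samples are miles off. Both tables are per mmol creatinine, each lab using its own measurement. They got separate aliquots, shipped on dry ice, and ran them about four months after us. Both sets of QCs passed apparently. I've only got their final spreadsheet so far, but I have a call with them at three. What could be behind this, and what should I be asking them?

My best bet is that those six or seven have compound-specific measurement problems, with a separate explanation for the wild samples. Good agreement on hippurate and citrate argues against a wholesale mix-up or creatinine failure, and passing QCs mostly shows that each method is repeatable.

On your side, small or overlapped NMR peaks are the main suspect, so inspect those fits and refit or drop any near the quantification limit. On theirs, it's ion suppression, saturation or a coeluting isomer, which need matched internal standards, dilution or better separation, respectively. Next comes creatinine, since modest disagreement can wreck correlations for metabolites with a narrow range while sparing one as variable as hippurate. Storage is less likely, unless the poor performers are labile or aliquots thawed.

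Before three, plot the log ratio of their result to yours for every sample and metabolite. A sample shifted by the same factor throughout suggests a creatinine or dilution error, while one that's off in both directions suggests a swap, so see whether it matches another of yours. Disagreement mainly at low concentrations points to sensitivity. Also recalculate the correlations without the wild samples, because a few can account for the lot.

On the call, ask first for unnormalized concentrations, creatinine values and the creatinine method, so you can compare the numerators and denominators separately. Then ask which analytes have their own isotope-labeled standard, how identities were confirmed, whether the QCs were urine, and how out-of-range values were reported. Get the plate map, run order, dilution factors and freeze-thaw history, plus chromatograms for the worst samples. Send them those IDs now, and ask them to keep any leftover urine.

If that doesn't settle it, have both labs rerun about ten blinded samples, including the outliers, with a few spiked with the problem compounds. Poor recovery should show which method is off. Until then, don't pool the two datasets for those metabolites.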